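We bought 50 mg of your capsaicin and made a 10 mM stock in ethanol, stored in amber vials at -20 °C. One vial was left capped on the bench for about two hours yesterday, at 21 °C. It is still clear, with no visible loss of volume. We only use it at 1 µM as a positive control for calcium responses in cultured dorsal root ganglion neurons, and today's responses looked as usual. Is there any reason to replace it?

No, there's no reason to replace it. Capsaicin is stable in ethanol, and two hours at 21 °C in a capped amber vial won't cause meaningful degradation. The main risk with an ethanol stock is evaporation, which would concentrate it, but your vial was closed and shows no loss of volume. Today's normal responses agree with that.

Put it back at -20 °C and carry on using it as usual. Letting the vial reach room temperature before opening keeps condensation out, and recapping it promptly limits evaporation over repeated use.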